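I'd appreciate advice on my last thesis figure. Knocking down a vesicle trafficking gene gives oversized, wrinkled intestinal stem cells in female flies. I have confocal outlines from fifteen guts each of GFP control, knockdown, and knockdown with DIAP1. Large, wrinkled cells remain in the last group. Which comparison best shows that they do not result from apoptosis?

None of your three genotypes expresses DIAP1 by itself. That matters because DIAP1 can produce oversized stem cells, and oversized cells tend to wrinkle in any background.

Set up that cross and image it alongside the others at matching ages. Claim persistent enlargement only if knockdown with DIAP1 exceeds this new baseline, as a tie is inconclusive. For wrinkling, choose an area band where both groups have comparable sizes, and test per-gut median form factors (4π × area/perimeter²). Lower values with knockdown would support a defect that size cannot explain.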